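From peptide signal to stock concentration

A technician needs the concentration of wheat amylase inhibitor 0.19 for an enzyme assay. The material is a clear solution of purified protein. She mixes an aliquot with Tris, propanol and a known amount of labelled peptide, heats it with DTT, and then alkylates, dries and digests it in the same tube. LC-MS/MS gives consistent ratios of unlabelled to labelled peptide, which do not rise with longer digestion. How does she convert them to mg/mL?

The unlabelled signal is proportional to the starting amount of protein, the fraction reaching the digest, the digestion yield and the instrument response. The labelled peptide shares the instrument response, so taking the ratio cancels that term alone.

The fraction reaching the digest matters when starting from flour. Hot propanol/Tris/DTT extraction with acetone precipitation tends to deliver less 0.19, 0.53 and amylase/subtilisin inhibitor than mild ammonium bicarbonate, and no more of the CM types, even when bulk protein recovery is high. That pattern varies among laboratories, so anyone analysing flour should check both routes side by side.

This protein, however, began in solution and stayed in one tube. No flour residue or acetone supernatant was discarded, so the fraction is effectively one. The digestion plateau also supports the usual assumption that peptide release is finished.

The ordinary calculation follows. Nanomoles of protein chain equal the calibrated peak ratio times nanomoles of labelled peptide. Multiplying by the monomer mass in kDa gives micrograms, and dividing by the aliquot volume in microlitres gives mg/mL.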